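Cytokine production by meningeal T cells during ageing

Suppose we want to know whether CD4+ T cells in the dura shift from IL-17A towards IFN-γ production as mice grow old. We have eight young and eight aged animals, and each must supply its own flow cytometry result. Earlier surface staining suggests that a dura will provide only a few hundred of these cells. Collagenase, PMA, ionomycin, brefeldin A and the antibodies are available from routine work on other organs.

Stimulate each dura while it is intact, and digest it afterwards. The customary order, in which a suspension is made first, is reported to leave substantially fewer dural immune cells alive. With so few to begin with, losses make percentages noisy, and selective death could bias them.

Peel the membrane off the skullcap in ice-cold PBS. Incubate it whole for 4 hours at 37°C in 5% CO₂, in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's concentration. Then digest for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Dissociate, filter at 70 µm and wash twice. Stain for viability and surface markers before fixing, permeabilizing and staining for cytokines.

The survival advantage rests on one laboratory's unquantified observation, so first compare both orders on spare matched duras, recording viability, live CD4+ counts and signal above an intact control given only brefeldin A.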